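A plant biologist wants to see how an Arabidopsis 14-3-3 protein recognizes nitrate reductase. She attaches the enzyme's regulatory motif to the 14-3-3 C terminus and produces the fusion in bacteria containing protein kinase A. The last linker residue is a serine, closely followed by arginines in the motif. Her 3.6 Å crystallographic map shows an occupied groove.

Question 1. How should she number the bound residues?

Answer 1. She should count along continuous density from the conserved C-terminal tryptophan to the phosphate, checking symmetry mates too, then refine each feasible site identically in both directions. A path too short for the motif suggests a linker site.

Question 2. Why not borrow a published model's numbering?

Answer 2. Her linker serine could be phosphorylated and bind backwards, mimicking the intended site at this resolution.

Question 3. How can she check?

Answer 3. Since evidence for such reversal is slight, she should change that serine to glycine and compare maps. Future linkers should omit serine and threonine.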